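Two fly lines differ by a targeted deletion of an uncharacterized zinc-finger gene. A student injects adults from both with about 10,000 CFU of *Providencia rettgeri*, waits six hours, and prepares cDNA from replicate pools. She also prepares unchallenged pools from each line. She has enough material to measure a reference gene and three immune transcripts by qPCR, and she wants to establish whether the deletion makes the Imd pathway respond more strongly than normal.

Begin with what the instrument measures. If product doubles each cycle, starting abundance is proportional to 2^(−Ct). Defining ΔCt as target Ct minus reference Ct corrects for input. Subtracting the mean ΔCt of infected wild type gives ΔΔCt, so relative expression is 2^(−ΔΔCt).

This ratio describes a transcript. It reveals extra signaling only if extra signaling produces more of that transcript, which imposes two conditions.

First, expression must be able to increase further. If both genotypes drive a gene to its maximum, the ratio is one however much their signaling differs. Such a ceiling is the suspected, though unproven, reason that Diptericins can completely miss loss of the inhibitors Pirk or Pickle in this infection.

Second, the regulator must control the input driving the gene. Pirk acts near the receptor and restrains the whole pathway, whereas Pickle represses transcription driven by Relish alone. A gene with joint Toll and Imd input can therefore reveal Pirk loss while concealing Pickle loss. *Defensin* has joint input with *P. rettgeri*, although it needs only Imd with *Listeria*.

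*Attacin D* (*AttD*) meets both conditions here, and the procedure follows.

1. Measure *AttD* as the deciding transcript, *Defensin* for mechanism, and optionally *DptA* to verify induction.
2. Compute 2^(−ΔΔCt) for every pool, using the unchallenged pools to assess basal differences.
3. Read reproducibly elevated *AttD* as overactivation, even with unchanged *DptA*. Accompanying elevation of *Defensin* fits general restraint, and its absence suggests Relish-only selectivity.
4. Test sensitivity with infected *pirk* mutants, because support covers few regulators and other laboratories' results are mixed. If they show no excess, switch transcripts or weaken the challenge.
5. Confirm by rescue or over a deficiency, since background mutations can affect a single antimicrobial peptide gene.
6. For any new stimulus, choose transcripts whose induction is lost in *Relish* mutants but retained in *spätzle* mutants. Even *AttD* can depend on both pathways after other challenges.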